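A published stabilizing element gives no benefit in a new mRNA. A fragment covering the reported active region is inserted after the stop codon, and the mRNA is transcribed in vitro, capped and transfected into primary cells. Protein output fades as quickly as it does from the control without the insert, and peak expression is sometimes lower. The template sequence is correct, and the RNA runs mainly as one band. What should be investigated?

My best bet is that the element is not in a form or context where it can work. A reported active region often marks what is necessary, which can be less than what is sufficient. I would investigate these causes in order:

1. The fragment may lack flanking sequence or fold incorrectly. Compare its boundaries with the exact construct that worked, and check for predicted pairing with your coding sequence or UTR. Restore the full published element with its flanks.

2. It may be too close to the stop codon. A terminating ribosome covers roughly a dozen downstream nucleotides and can disrupt structure or bound proteins. Restore the published position, or try 50 to 100 nt farther downstream.

3. The RNA chemistry may differ. If you use N1-methylpseudouridine and the paper did not, make this your first suspect, because it can alter folding and protein binding. Compare with unmodified RNA, and match the published poly(A) tail. An element tested only from plasmids may also need nuclear processing.

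4. Your cells may lack the required factor. Test the same RNA in the published cell line. If it works only there, choose another element.

5. Innate sensing may override stabilization and explain the lower peak. A single band does not exclude double-stranded RNA or poor capping. Check with a J2 dot blot and IFIT1 induction, then use cellulose purification and Cap 1 if needed.

The quickest discriminating experiment is to transfect the exact published reporter, your construct and their insert-free controls into both cell types, using RNAs prepared together. If only the published reporter benefits, pursue boundaries and position. If neither benefits anywhere, pursue chemistry and preparation.

Measure protein and RNA at about 4, 8, 24, 48 and 72 hours, comparing decay slopes separately from peaks. RNA trapped in endosomes can mask decay in RT-qPCR, so electroporation gives a cleaner half-life.

If nothing rescues it, fall back on a human beta-globin or AES/mtRNR1 3′ UTR.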